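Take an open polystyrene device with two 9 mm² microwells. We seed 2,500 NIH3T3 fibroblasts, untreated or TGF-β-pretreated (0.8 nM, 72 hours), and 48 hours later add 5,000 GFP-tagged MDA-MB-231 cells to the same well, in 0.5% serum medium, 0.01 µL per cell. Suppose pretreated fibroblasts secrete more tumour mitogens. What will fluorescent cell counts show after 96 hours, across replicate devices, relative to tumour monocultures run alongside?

Let's first see whether the small scale could create or erase a growth difference. We have 7,500 seeded cells in about 75 µL, or 100,000 cells per mL, which is an ordinary culture ratio on an ordinary material. At a rough glucose consumption of 5 pmol per cell per day, an average of 15,000 cells uses 0.3 µmol in four days. High-glucose medium supplies about 1.9 µmol, so we have ample reserve. Evaporation would matter at around a tenth of the volume, but good humidification should keep it below that, and monocultures at matched volume share the same exposure.

Next we check space. The tumour cells start at about 55,000 per cm², among fibroblasts that may be nearly confluent. Rapid growth would crowd every condition towards a common ceiling, but in 0.5% serum we expect roughly one or two doublings, and MDA-MB-231 readily grow over and between fibroblasts. Crowding could narrow the differences, but is unlikely to remove them. Meanwhile, secreted mitogens reach neighbouring cells within minutes, leaving days for extra divisions, and GFP keeps the fibroblasts out of our count.

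Given the extra mitogen secretion, we should see the highest fluorescent counts with TGF-β-pretreated fibroblasts. Untreated co-cultures should be lower, probably somewhat above the monocultures, which should be lowest. We expect that ordering across replicate devices, with the size of the gain depending on how much more mitogen the pretreated cells supply.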